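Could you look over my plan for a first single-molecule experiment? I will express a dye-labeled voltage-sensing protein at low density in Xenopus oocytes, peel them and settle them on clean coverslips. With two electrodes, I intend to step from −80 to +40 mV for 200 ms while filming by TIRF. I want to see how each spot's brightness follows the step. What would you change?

Change the surface first. Membrane resting on bare glass reaches the commanded voltage slowly, so you could mistake its charging for your protein's response. A polyethylenimine (PEI) coat speeds that charging greatly, probably by lowering the resistance under the cell, and you can still resolve spots.

Start with thoroughly cleaned coverslips stored in water. Dry one with nitrogen just before you need it and fit a cured silicone chamber. Fill this with roughly 8.6 mg/mL PEI, of molecular weight around 750,000, in your recording saline. After 30 minutes, wash extensively with saline and keep the chamber filled. Then shrink an oocyte in hypertonic solution, peel it and set it on the coating.

Next, lengthen your pulses to between 0.6 and 3 seconds and work near 14°C. Even coated glass does not guarantee submillisecond control. Before interpreting anything fast, measure the underside's response with di-8-ANEPPS on coated and bare glass, looking for charging several times faster than your protein.

For this first experiment, use PEI and 2-second pulses, and confirm that your averaged spots match the macroscopic signal.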